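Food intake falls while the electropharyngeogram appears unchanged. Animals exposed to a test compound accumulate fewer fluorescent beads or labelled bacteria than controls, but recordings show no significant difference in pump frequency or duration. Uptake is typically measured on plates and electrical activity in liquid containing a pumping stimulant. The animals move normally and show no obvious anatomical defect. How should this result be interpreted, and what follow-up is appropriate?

The likeliest explanation is that the two assays measure different states. A stimulant such as serotonin can override reduced feeding drive, so the recordings show only that the measured features of pumping appear normal under stimulation.

The possibilities, in order, are:

- The compound reduces pumping or time spent on food. Count pumps and score lawn occupancy on treated plates, then record with bacteria in place of stimulant. Keep the compound in the recording buffer, since its effect may wash out.
- Each pump moves less food. The electropharyngeogram reports excitation, so it can miss weak contractions or poor isthmus peristalsis. Film bead transport at 100 frames per second or more.
- The uptake readout is misleading. The compound could alter bacteria, clump beads, quench fluorescence or speed defecation. Check the tracer with compound alone, and use a 5 to 10 minute feeding pulse in animals of matched size.
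- Terminal bulb timing has changed unnoticed. The usual E to R duration ends at corpus repolarisation, before the bulb finishes. Evidence that this hides drug effects is mixed, so check by measuring to the small, later r spike or timing the grinder on video before calling duration unchanged.

The quickest discriminator is to measure pumping and uptake in the same animals on plates, using about 20 per group on each of three days, scored blind against vehicle controls. Fewer pumps suggest reduced drive, whereas less uptake per pump suggests faulty transport or a tracer problem. If neither is clear, measure bacterial clearance over a longer period.

Check the confidence intervals on the recordings as well, since a nonsignificant result may still allow a meaningful reduction.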